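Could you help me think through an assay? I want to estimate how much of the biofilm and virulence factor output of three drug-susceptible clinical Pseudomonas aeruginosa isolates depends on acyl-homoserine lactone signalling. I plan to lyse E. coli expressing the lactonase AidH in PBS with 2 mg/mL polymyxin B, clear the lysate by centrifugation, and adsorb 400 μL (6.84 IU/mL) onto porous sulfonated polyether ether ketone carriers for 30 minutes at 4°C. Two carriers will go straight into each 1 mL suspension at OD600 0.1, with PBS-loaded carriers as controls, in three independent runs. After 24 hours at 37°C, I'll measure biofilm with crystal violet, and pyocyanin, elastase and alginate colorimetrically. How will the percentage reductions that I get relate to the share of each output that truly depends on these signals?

Polymyxin B is a soluble, strongly cationic antibiotic, so it stays in your lysate after centrifugation. Sulfonated PEEK is porous and negatively charged, and will take up polymyxin along with AidH, both by binding it and by holding liquid. With no wash, both go into the culture.

Could that suppress growth enough to matter? Each 400 μL load contains up to 800 μg of polymyxin, and susceptible P. aeruginosa is inhibited at roughly 1 to 2 μg/mL. Just 10 μL of retained lysate would give about 20 μg/mL in your suspension. Binding to the carrier or bacterial debris will reduce the free drug, but nearly all of it would have to stay bound to spare the cells. Your PBS controls contain none.

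Your percentage reductions will therefore very probably overstate the dependence on signalling. All four outputs could fall towards zero because the bacteria are killed or inhibited, even if AidH does nothing. Dividing by cell density will not rescue this, because quorum sensing itself depends on density.

Prepare the lysate by sonication without polymyxin, or purify the enzyme. Washing alone is unreliable because bound drug can leach out or act at the surface. Use carriers loaded with identically prepared empty-vector or inactive AidH lysate as controls, and confirm comparable growth by viable counts. Once growth matches and the signals are demonstrably depleted, the reductions will estimate the share that depends on them.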